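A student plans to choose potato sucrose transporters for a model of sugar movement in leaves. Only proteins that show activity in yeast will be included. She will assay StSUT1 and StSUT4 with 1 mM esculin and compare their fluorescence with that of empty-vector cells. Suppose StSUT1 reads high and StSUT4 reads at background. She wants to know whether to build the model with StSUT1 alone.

Question 1: Would these readings justify leaving StSUT4 out?

They would not. Functional StSUT4 can give background at 1 mM and a clear signal at 8 mM. High-affinity StSUT1 works at either concentration, so its success says little about the negative. The model could end up missing a real transporter.

Question 2: Which measurement should guide her choice?

She should shake cells in 8 mM esculin at pH 5 for an hour at 30 °C, wash twice, and compare fluorescence per OD600 with identically treated empty vector. Adding 20 mM sucrose should remove roughly half the signal, whereas 20 mM glucose or sorbitol should remove about a tenth. Because outcomes differ among labs, she should test all three strains once at 1 and 8 mM, keeping the lowest concentration that reveals sucrose-sensitive uptake.

Question 3: What belongs in the model if StSUT4 shows such uptake only at 8 mM?

That result demonstrates activity, although it supplies no Km for sucrose. She should include both transporters and obtain their sucrose kinetics separately.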